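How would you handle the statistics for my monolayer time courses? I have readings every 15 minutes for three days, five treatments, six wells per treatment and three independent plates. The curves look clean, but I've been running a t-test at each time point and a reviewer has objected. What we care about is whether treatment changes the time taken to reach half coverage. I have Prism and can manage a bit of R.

I'd reduce each curve to its time to half coverage (t50) and analyse that, with plate as a blocking factor. The reviewer is right: nearly 290 correlated time points make for a lot of tests, and none directly answers your question.

- Define half coverage consistently. Use 50% if you measure confluence directly, or halfway between cell-free and confluent control readings for a proxy such as impedance. Using each well's own maximum misleads if treatment lowers the plateau.
- Find each well's t50 by interpolating between the readings either side of the crossing. Requiring it to stay above threshold for an hour avoids false crossings from feeding spikes.
- Average the six wells for each treatment on each plate. Wells are technical replicates, so n is three, assuming the plates were separate experiments.
- In Prism, enter a Column table with three rows for plates and five columns for treatments. Run repeated measures one-way ANOVA, matched by row and assuming sphericity, since three plates can't usefully estimate departures from it. Use Dunnett's test against control, or Tukey's if all pairs matter.
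- Report differences in hours with 95% confidence intervals, and plot the three plate means beside the curves. If effects look proportional, analyse log t50 and report ratios.

If well numbers are uneven, use lmerTest in R with lmer(t50 ~ treatment + (1|plate) + (1|plate:treatment), data = d), followed by emmeans. The last term stops wells being counted as independent experiments.

If some wells never reach half coverage, don't drop them or enter 72 hours as their result. Treat them as censored in a survival model that accounts for plate.

For the reviewer, you could write: "We replaced the pointwise tests with a single endpoint, time to half coverage, analysed by ANOVA blocked by experiment (n = 3) with Dunnett's correction." With three plates, a nonsignificant result may still leave room for a meaningful effect, so let the intervals guide your wording.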